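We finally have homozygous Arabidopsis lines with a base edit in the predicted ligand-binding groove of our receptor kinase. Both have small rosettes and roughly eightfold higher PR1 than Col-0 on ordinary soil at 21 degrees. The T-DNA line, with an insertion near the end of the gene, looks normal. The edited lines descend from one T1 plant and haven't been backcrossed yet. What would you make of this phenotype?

Small rosettes with raised PR1 look like mild autoimmunity, but I wouldn't attribute it to the groove edit yet. Both lines come from one T1, so they count as a single event and could share other mutations.

There are three main explanations:

- The edit may activate immunity, either by making the receptor signal without ligand or by disturbing a complex that an NLR guards. This is my narrow favourite, and it would fit a normal knockout.
- An off-target edit or the editor's T-DNA insertion may be responsible. Backcrossing should separate this from your edit unless they are closely linked.
- The edit may destroy a function whose loss triggers immunity. Your T-DNA line doesn't exclude this, because a late insertion can leave a working protein. Check its position relative to the kinase domain and run RT-PCR on both sides and across it.

I'd cross to Col-0 now, then measure and genotype about 100 F2 plants for both the edit and the editor, testing PR1 in a few of each genotype. If small size follows the edit, the cause is at or near your locus. Small plants without the edit point to background. An affected, editor-free F1 would suggest a dominant effect. Meanwhile, sequence the whole editing window for bystander changes and look at any siblings lacking the edit.

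In parallel, make a clean CRISPR deletion and recover the edit from an independent T1. A small null supports loss of function, which a native-promoter wild-type copy should rescue. A normal null with a small independent edited line supports altered activity. If re-editing is difficult, put wild-type and edited genomic copies into the null and compare several lines with similar expression.

Try growing some at 28 °C beside Col-0. Rescue would support temperature-sensitive autoimmunity and can help you bulk seed, though it won't identify the mutation. Any claim about ligand recognition will still need a binding or response assay.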